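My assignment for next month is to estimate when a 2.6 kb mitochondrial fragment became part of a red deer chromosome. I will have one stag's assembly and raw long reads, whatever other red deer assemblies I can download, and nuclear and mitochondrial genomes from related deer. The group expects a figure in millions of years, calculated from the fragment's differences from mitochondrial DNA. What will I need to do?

Everything depends on whether the stag's copy is representative. In pigs, certain such insertions show about 2% divergence in some assemblies and about 10% in most, which shifts the age roughly fivefold. That isn't established for deer, but the same behavior would make my date much too young.

First I will find the locus by its nuclear flanks in many assemblies, ideally from different pipelines, and align each copy to one mitochondrial genome. If identities agree, I can date it.

If a copy is several points higher, or I find only two or three assemblies, I will build a consensus from that animal's raw reads running from unique flanks into the insertion. If it is more diverged, I will try dating it first. If it matches, the sequence is real, though I won't date from an outlier alone. Without reads, I will prefer the widely shared lower identity or mark a lone value unverified.

Next I will bracket the age by which relatives share the insertion, remembering that fragmented assemblies can miss it. I will use alignments longer than 150 bp, excluding the control region.

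For an insertion up to 10 million years old and above 80% identity, I will reconstruct the group's ancestral mitochondrial genome, of age T. Among sites where ancestral and modern bases differ, f is the fraction at which the insertion has the modern base. The age is (1 − f) × T.

Otherwise I will use K/(Vmt + Vnuc), with K the Kimura distance to mitochondrial DNA, Vmt the segment's mitochondrial rate and Vnuc about 2.2 × 10⁻⁹ per site per year. I will report the age with its bracket.

My officemate asks, "Does anybody actually know why the pig assemblies disagree?"

The cause hasn't been pinned down. Probably assembly or error correction writes true mitochondrial sequence over the insertion. Less probably, those animals really carry more mitochondria-like versions. Anchored raw reads can separate those possibilities for a given animal, so I will request the stag's read files now.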